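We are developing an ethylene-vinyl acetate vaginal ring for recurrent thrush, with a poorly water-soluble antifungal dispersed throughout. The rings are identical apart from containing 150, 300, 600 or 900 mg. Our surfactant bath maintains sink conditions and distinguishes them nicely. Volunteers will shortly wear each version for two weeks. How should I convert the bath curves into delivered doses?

Keep every worn ring and measure its remaining drug. Your antifungal may saturate vaginal fluid, capping delivery while the bath still ranks the strengths. Run plain aqueous tests too, treating overlapping curves as a warning to check against wear.

Fit each bath curve with a burst and two exponential pools. Leaving the amounts unchanged, divide both rates by whatever factor reproduces that strength's mean loss during wear. Calibrate all four separately, because one conversion cannot capture a cap. Evidence from silicone is sparse, so establish any threshold afresh for your polymer.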